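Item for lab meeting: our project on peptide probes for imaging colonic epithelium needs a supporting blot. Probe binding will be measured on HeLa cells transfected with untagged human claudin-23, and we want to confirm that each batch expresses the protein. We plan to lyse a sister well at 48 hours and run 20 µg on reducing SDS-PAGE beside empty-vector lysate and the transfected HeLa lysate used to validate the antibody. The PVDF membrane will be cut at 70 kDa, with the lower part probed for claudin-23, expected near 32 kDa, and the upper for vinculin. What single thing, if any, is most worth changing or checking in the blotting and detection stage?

Let's fix what this blot has to tell us, which is whether each transfected batch makes claudin-23. With no tag, we depend on the antibody, but it has been validated in transfected HeLa and we are running that very lysate alongside. The empty-vector lane shows any endogenous protein or cross-reacting band, so a stronger band matching the positive control is readily interpreted.

Next, we draw the cut at 70 kDa. Claudin-23 at about 32 kDa sits well below it and vinculin at roughly 120 kDa well above. Claudins can form SDS-resistant oligomers or aggregate on heating, which could move some signal onto the upper piece. But we only need to see the monomer, and overexpressed protein in 20 µg of lysate should give us plenty. Even a dimer would run at about 64 kDa.

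Could we lose one protein during transfer? A 32 kDa protein is well retained by PVDF, and vinculin transfers adequately under ordinary conditions. If transfer, antibody or substrate failed, our positive control would go blank too, so we would not mistake that for a failed transfection. Vinculin would likewise expose an underloaded lane. Saturated bands would matter for measuring expression precisely, but they do not undermine a yes-or-no answer.

Finally, a lysate cannot tell us whether the protein reaches the surface, or what fraction of cells express it. Those points bear on interpreting probe binding, but no adjustment to blotting or detection would address them, and this supporting blot makes neither claim. A sister well given the same transfection is a reasonable sample of the batch.

We are left with little risk of a misleading result that the existing controls would miss. Nothing in the blotting and detection stage needs changing or an extra check, so we run it as planned.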